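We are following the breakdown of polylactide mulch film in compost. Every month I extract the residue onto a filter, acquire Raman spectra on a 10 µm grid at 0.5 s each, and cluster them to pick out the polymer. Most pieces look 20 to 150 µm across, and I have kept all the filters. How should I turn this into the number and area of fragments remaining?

Go back to those filters, because your maps could make breakdown look more complete than it is. Fragment margins yield poor spectra in half a second and drop out of the polymer cluster, as can whole pieces. Number might be low by around twofold and area by threefold, although that is too uncertain to correct with.

Make a darkfield image of each flattened filter and detect pieces by comparing every pixel with its local background, using one pass for coarse pieces and another for fine ones. Mark several images manually, then choose settings that minimise the mean relative error in count, area and summed Feret diameters. Touching pieces merge, so crowded extracts need spreading more thinly.

Identify each piece by library matching a central spectrum of about 20 s, aiming away from holes. Each month's result is the number confirmed as polylactide and the sum of their image areas.

Not every laboratory sees the same shortfall. Find yours by dividing one month's mapped area by its confirmed image area.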